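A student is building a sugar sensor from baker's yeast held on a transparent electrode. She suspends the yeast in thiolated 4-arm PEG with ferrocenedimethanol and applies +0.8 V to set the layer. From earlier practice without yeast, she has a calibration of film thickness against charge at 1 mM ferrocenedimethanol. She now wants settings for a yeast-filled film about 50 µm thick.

**Question 1. Can she read the required charge from her existing calibration?**

No. Charge counts mediator oxidized at the electrode, whatever happens to it afterward. Live cells probably reduce some of it before it can crosslink thiols, and it returns to be oxidized again. Gel growth therefore depends on how far the rate of oxidant supply exceeds competing consumption. If the two nearly balance, a longer run passes more charge and builds almost nothing. A concentration that works without cells can thus fail with them, even at modest loading.

**Question 2. How should she choose her settings?**

She should establish the concentration first, with yeast at its working density, starting from 5 mM and +0.8 V. She then tries 0.5, 1, 2 and 5 mM for 10, 30, 60 and 120 s. The interval between loading and deposition must be fixed, because settling yeast can raise counts without thickening the film.

With about 0.1% of the PEG labeled in a color distinct from the cells, she rinses each film and measures thickness and cell number in confocal stacks. She plots both against Q = ∫I dt, keeping concentrations separate, and compares equal-charge runs alongside their mean current density, Q/(area × time). Wherever charge climbs and thickness stalls, she needs more mediator, since a higher potential is unlikely to compensate. Once safely above that range, she tunes time toward 50 µm, expecting thickness to follow roughly its square root.

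**Question 3. Can she assume that anything above 2 mM will do?**

She cannot. That approximate boundary applies to E. coli in one formulation, for up to two minutes, and yeast needs its own calibration. Diversion by cells has also not been measured directly. She can repeat a failed condition with yeast-sized inert beads, where successful gelation would point to interference by the yeast.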